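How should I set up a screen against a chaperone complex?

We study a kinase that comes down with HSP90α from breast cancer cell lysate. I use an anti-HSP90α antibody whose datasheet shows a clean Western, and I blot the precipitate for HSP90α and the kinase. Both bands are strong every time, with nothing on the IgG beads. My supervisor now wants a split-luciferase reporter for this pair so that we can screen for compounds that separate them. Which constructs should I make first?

Before cloning, find out whether HSP90α is the right half of the reporter. HSP90β is very similar, and an antibody that distinguishes them after denaturation may bind both in lysate. A kinase carried by β would then be credited to α. Your IgG beads would stay clean because they capture neither chaperone.

The deciding test is whether your antibody still recovers the kinase when α is absent.

1. Align the antibody's target region with β and other family members. Get a selective blotting antibody for each plausible cross-reactor.
2. Prepare parental and HSP90α-knockout lysates, and run the same IP and IgG control on both. With siRNA, leftover α could explain any surviving signal. With parental cells alone, you could not tell whether β bound the antibody or arrived in a complex with α.
3. Blot every input, IgG and IP sample for the kinase, α and β. Use duplicate membranes, as the chaperones migrate close together. Include any candidate relative that seems absent from the input, because it may show up once concentrated.
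4. Check whether β is more abundant in the knockout input. If so, that pulldown may overstate cross-capture in normal cells.

If the knockout IP loses both β and the kinase while its input retains them, recovery requires α, and you can build the α reporter.

If both stay above IgG, your antibody cross-reacts and the isoform remains open. That does not exclude α or tell you what share of the original band came from β. Switch to an antibody validated by knockout IP, or capture tagged α and β separately at matched expression. A kinase pulldown blotted for each isoform is a useful additional check.

There is little evidence on how common this problem is, so your antibody may well pass. Even then, the association could be indirect.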